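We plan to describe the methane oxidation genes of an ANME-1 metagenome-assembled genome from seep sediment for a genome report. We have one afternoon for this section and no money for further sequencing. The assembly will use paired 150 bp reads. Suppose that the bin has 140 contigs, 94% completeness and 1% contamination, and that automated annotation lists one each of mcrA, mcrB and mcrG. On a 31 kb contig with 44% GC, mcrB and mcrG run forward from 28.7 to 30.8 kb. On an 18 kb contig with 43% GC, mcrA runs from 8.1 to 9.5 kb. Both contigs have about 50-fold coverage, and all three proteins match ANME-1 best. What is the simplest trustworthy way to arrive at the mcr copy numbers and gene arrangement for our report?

The tempting reading is one mcrBGA operon broken by the assembly, since mcrG ends only 31 − 30.8 = 0.2 kb from its contig's end. But your mcrA has 8.1 kb on one side and 18 − 9.5 = 8.5 kb on the other. Joining the contigs end to end would leave it at least 0.2 + 8.1 = 8.3 kb from mcrG, so a simple break doesn't explain this.

Nor can you yet report three single-copy genes at two loci. The contig stops just where mcrA would normally lie, and a second, similar copy could have caused that break while leaving only one annotated. A misjoin is also possible. The gene looks short, at 9.5 − 8.1 = 1.4 kb against a usual 1.7 kb or so.

Matching GC, coverage and taxonomy make a foreign contig unlikely, but neither they nor the completeness score can exclude a collapsed duplicate. Two copies would give about 2 × 50 = 100-fold depth over mcrA, yet raise the contig average by only 50 × 1.4/18, or about 4.

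Your existing reads can probably separate these cases within the afternoon. Map them to the assembly and inspect the depth across mcrA, along with the mates and clipped reads at both its edges and beyond mcrG. Doubled depth, with links to both mcrG and the 18 kb contig's flanks, supports two copies. Ordinary depth with links only to mcrG supports one misassembled operon. Ordinary depth, sound flanks and unrelated sequence after mcrG support a real separation.

I expect the reads to show mcrA following mcrG, possibly with a second copy elsewhere, but my confidence is only moderate. Report what the junctions support. If they are ambiguous, write that one of each gene was recovered on two contigs, with mcrA copy number and linkage unresolved.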